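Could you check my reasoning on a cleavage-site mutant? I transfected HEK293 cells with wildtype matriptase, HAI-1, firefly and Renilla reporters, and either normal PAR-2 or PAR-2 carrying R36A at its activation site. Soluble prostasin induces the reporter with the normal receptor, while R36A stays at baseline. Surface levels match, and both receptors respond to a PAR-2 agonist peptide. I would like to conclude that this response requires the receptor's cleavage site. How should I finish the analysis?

Your reading is sound. Soluble prostasin can give false negatives when matriptase is locked as a zymogen, and those experiments call for coexpressed, membrane-anchored prostasin. Your matriptase is wildtype throughout and the mutation is in the receptor, so keep your stimulus.

Calculate firefly/Renilla for each well, divide treated by vehicle values for each receptor, and compare across independent transfections. The peptide response shows that R36A can still signal. Report that the response requires an intact PAR-2 activation site, leaving open which protease makes the cut.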